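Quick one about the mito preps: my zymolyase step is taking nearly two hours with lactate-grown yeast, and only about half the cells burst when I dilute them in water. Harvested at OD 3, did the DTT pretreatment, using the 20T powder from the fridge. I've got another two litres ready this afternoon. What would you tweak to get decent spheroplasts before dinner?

Use more enzyme, freshly dissolved. Lactate-grown cells at OD 3 have tough walls, and old 20T may have lost activity. I'd use 5 mg per gram of wet cells, or double your current dose if you're already there.

- Harvest now, ideally at OD 1 to 2, then wash in water and weigh the pellet.
- Pretreat at 2 ml per gram in warm 100 mM Tris-sulfate, pH 9.4, with fresh 10 mM DTT for 20 to 30 minutes at 30 °C. Old DTT or low pH makes this step ineffective.
- Wash in 1.2 M sorbitol, 20 mM potassium phosphate, pH 7.4, then digest in the same buffer at 7 ml per gram, shaking gently at 30 °C.
- Every 15 minutes, dilute samples 1:100 into water and into sorbitol buffer. Stop when the water OD600 is about 10 to 20% of the sorbitol reading, usually within 30 to 60 minutes.

During the pretreatment, test a little of your enzyme against a borrowed batch if possible, and switch if theirs clears faster. With 100T, use a fifth of the weight.

If lysis is still around half at 45 minutes, add a second dose. By 75 to 90 minutes, move on, wash cold and Dounce with PMSF. Rehomogenizing the first low-speed pellet will recover some of the lost yield.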